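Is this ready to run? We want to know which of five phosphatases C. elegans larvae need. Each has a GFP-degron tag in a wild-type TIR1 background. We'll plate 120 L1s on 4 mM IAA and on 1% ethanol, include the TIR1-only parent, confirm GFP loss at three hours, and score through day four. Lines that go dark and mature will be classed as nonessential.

Your "nonessential" class depends on a single compound, vouched for by a fading signal. Losing a signal doesn't prove that a function has gone from every cell that needs it, so this kind of test can overlook real requirements. Here, a phosphatase might pass on IAA and still be needed.

IAA and K-NAA are known to give different phenotypes for some targets, even arrest versus none. The cause is unexplained, neither is always stronger, and GFP loss won't rank them. Add separate 4 mM K-NAA plates with plain-medium controls for every line and the parent. If plates are short, run your plan first and retest every negative or weak line on K-NAA. Record "no requirement detected" only when both auxins give verified depletion and normal development, gonads included.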